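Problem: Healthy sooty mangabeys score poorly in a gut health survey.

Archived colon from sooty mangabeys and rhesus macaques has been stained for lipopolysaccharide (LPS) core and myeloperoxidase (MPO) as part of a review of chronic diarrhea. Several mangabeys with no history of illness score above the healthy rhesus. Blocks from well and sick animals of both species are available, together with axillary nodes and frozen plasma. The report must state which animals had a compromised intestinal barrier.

The usual approach is to treat more staining as more leakage and apply one threshold to every animal. However, local staining also depends on uptake, retention and resident cells, which can differ between species. Healthy African green monkeys have more colonic LPS and MPO than healthy rhesus, overlapping some rhesus with chronic SIV, yet their epithelium is intact and their peripheral nodes hold almost no LPS. That pattern rests on limited evidence and may not apply to mangabeys, so establish their normal range yourself.

1. Build a separate baseline for each species and tissue from healthy, uninfected animals. This step matters most. Match diet and housing where possible, and stain the groups together. Include chronically SIV-infected rhesus tissue as a positive control.
2. Score LPS-core and MPO as 100 × positive area / tissue area, averaging about 9–12 fields per animal at 200×. Judge each sick animal against the spread of healthy values in its own species.
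3. Stain for claudin-3 to inspect the barrier itself. Trace three or four stitched stretches of epithelium at 100× and calculate 100 × damaged length / total length.
4. Apply a second microbial stain, such as polyclonal anti-E. coli. It can be sparse even where LPS is plentiful.
5. Stain the axillary nodes for both microbial markers to learn whether bacterial products have traveled beyond the gut.
6. Check your interpretation against plasma LPS, soluble CD14 and intestinal fatty acid-binding protein, preferably from the same animals.

Report barrier failure where staining above the species baseline accompanies epithelial breaks and microbial products in distant nodes. Report local containment where staining is high but typical of the species, the epithelium is continuous and the nodes are clean. If the measures disagree, leave the case unresolved and report each separately.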